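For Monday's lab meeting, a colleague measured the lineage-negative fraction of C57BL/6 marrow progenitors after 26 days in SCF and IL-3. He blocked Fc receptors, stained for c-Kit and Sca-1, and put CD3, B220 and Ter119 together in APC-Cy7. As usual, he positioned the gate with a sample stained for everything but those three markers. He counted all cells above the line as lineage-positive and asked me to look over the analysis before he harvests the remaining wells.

His lineage-negative fraction is likely to be too low. By day 26, mast cells usually dominate such cultures, and they hold antibodies nonspecifically, apparently through their granules. The result is a broad, dim population that his fluorescence-minus-one (FMO) control cannot reproduce. The loss is roughly the mast cell fraction times the share crossing the gate. If they made up three quarters of the well and a third crossed, he would lose 25 percentage points.

I would ask him to repeat the measurement as follows.

1. Extend the panel with CD11b and Gr-1 to detect myeloid cells, and put FcεRIα on a separate detector, since mast cells can mimic c-Kit+Sca-1+ progenitors.
2. Run an isotype tube beside the full stain and FMO for every condition and harvest. Keep everything else in the panel, but exchange the three lineage antibodies for APC-Cy7 controls of matching isotype and concentration.
3. Find the lowest heparin dose that brings isotype staining close to the FMO without weakening real staining in fresh marrow. Add it during Fc blocking in all three tubes, and prepare a second isotype tube without it.
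4. Most importantly, let the identically treated isotype tube define the boundary, above its dim population, at about the 99.5th percentile. This applies with or without heparin. An FMO is enough only when it gives the same answer.
5. Calculate the artifact as the isotype percentage beyond the FMO line minus the FMO percentage beyond it. Expect mostly FcεRIα-positive events that heparin reduces. Failing that, look at viability, antibody excess and compensation.
6. Make sure genuine positives in fresh marrow remain above the boundary, and test other dim channels against their own isotypes.
7. Present two lineage-negative fractions, FcεRIα-positive and FcεRIα-negative. The second contains the progenitors and should shift less.

Support for this is qualitative, comes from one culture system, and does not establish APC-Cy7 as the cause. He should treat the titration and percentile as starting points.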